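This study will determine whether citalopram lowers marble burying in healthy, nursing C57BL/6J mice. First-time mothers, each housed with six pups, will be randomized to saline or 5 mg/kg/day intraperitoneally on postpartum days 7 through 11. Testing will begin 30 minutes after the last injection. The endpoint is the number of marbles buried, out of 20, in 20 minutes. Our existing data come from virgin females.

Test every dam without her litter, keeping the pups warm in another room from 30 minutes beforehand. With pups present, expect about one buried marble in either a home or a novel cage, which leaves no decrease to detect.

We will compare treatment means after confirming that saline dams score well above that floor. Virgin data will guide neither baseline nor dose, because this regimen can suppress burying in separated dams without affecting virgins. Since the evidence is limited, we will first pilot untreated dams with and without pups to estimate the available decrease.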